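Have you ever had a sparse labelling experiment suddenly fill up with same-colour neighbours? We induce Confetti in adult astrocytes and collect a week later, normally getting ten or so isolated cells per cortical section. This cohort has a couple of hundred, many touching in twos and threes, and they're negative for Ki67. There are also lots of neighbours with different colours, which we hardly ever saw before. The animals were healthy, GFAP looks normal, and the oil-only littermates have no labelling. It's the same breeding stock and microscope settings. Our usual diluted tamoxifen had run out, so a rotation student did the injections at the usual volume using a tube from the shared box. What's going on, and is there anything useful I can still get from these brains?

The likeliest explanation is that the shared tube held concentrated tamoxifen, so the mice got a much higher dose. The different-colour neighbours are the giveaway, because they come from independent recombination events. At that density, same-colour neighbours arise by chance too. Negative Ki67 and normal GFAP fit, and the clean oil controls argue against leak.

1. Ask the student which tube they used, and check its concentration and whether it was tamoxifen or 4-hydroxytamoxifen. Stocks are commonly 10 to 20 mg/ml.

2. Compare the same-colour share of touching pairs with chance, calculated by summing the squared frequencies of each colour. Use your observed frequencies, since Confetti colours are unequal. A match means there is no need to invoke division.

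3. Make fresh diluted aliquots with clear labels, and test two mice before the next cohort. You should be back to about ten cells per section.

These brains aren't suitable for assigning clones, so don't pool them with your sparse cohorts. They are good for studying territory boundaries and overlap between differently coloured neighbours, checking driver specificity and practising staining. They also show how often false clones arise at high density, which makes a useful control figure. If you compare morphology across cohorts, note the probable dose difference.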